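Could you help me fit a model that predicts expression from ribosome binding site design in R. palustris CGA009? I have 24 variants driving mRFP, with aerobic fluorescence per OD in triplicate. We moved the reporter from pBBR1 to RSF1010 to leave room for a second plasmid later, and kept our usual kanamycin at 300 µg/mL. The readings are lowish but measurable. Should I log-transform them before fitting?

Hold the fit, because it could end up modelling plasmid loss. Kanamycin maintains pBBR1-mRFP in this strain, but with RSF1010 most cells may lack the plasmid despite growing. Make a gentamicin version of one variant and select at 300 µg/mL. For both versions, run qPCR on mid-exponential total DNA and divide marker copies by copies of chromosomal dxs. Also check which drug stops wild type sooner and leaves no survivors after ten days on drug-free plates. If kanamycin's ratio is below one and gentamicin's is comfortably above, switch the library, remeasure and then fit.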